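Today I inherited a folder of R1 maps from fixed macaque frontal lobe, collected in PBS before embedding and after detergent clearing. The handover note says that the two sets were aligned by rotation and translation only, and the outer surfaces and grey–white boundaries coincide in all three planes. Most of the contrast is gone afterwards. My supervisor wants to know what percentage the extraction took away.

Most people would start with 100 × [1 − C(after)/C(before)], where C is white-minus-grey R1. Is anything stopping me? That calculation overstates the effect of extraction when tissue has expanded and diluted its remaining contents, which would call for shrinking it in 47.5% thiodiethanol and rescanning. But my boundaries line up without any scaling, so neither compartment has grown. I'll use one set of masks on both maps and do the simple calculation. I'll label the answer as loss through clearing, since iron can leave along with lipid.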